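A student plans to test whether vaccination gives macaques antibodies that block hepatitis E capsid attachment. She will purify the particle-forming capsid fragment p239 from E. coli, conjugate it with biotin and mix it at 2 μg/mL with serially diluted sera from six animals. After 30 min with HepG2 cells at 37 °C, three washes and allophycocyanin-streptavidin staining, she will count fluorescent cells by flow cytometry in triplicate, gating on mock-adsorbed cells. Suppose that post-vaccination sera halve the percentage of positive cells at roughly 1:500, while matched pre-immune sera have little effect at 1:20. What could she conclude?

Following the p239 from flask to cytometer, I see three places where signal could be lost without attachment being blocked. Free biotin, unlabelled protein and material lost in purification affect every tube alike, so they cannot explain the difference between sera.

First, serum could degrade the particles or coat them nonspecifically. However, pre-immune serum does little at 25 times the concentration, which makes this unlikely.

Second, antibody-coated particles might still attach but hide their biotin from streptavidin. That would need dense coating. At 1:500 there is roughly 20 μg/mL total IgG, and if about 1% is specific, that gives 1 to 2 nM antibody against nearly 80 nM capsid subunits, too little to cover most labels. Particles that antibody cross-links and that then wash away have still been kept off the cells.

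Third, some bound particles will be internalized at 37 °C and escape staining. This happens in the controls too, and HepG2 cells lack the classical Fc-gamma receptors that would favour uptake of coated particles.

She could conclude that vaccination induced antibodies that block p239 attachment to HepG2 cells, with a half-blocking titre near 1:500 under these conditions, against below 1:20 beforehand. That supports neutralizing activity, although showing neutralization itself requires an infectivity assay.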